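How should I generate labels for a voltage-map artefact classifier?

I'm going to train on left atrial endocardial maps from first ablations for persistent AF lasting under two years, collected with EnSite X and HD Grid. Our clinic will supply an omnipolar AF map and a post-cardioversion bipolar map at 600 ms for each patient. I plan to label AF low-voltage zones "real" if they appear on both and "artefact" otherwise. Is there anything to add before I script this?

Best answer: Those labels would teach your model to reject reproducible zones. About 90% of your "artefact" class would be low again under pacing at 250 ms.

Ask for an additional pre-ablation bipolar map at 250 ms, captured 1:1, without changing catheter, settings or pacing site. Taking low as under 0.5 mV, assign three labels: fixed if low at 600 ms, functional if low only at 250 ms, and unconfirmed if low at neither. Functional denotes rate dependence and does not establish fibrosis. Wherever the fast map is missing, leave vanished zones unlabelled.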